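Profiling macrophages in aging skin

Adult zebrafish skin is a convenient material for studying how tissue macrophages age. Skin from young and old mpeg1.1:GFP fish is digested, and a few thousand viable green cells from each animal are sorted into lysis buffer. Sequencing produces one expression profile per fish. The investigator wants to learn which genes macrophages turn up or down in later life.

Each profile arises by pooling RNA from every cell type that activates the reporter. Even in larvae, these include metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Their GFP is real, so autofluorescence gating keeps them, and a changing mixture can masquerade as macrophage aging.

Identity must therefore come from other genes. Unless a second reporter has been validated in adult skin, sequence the sorted cells individually. Identify macrophages using several markers, including *mfap4*, and set aside clusters marked by *cldnh*, *flt3*, *eomesa* or *mpx*. Sum macrophage counts within each fish, then compare ages.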